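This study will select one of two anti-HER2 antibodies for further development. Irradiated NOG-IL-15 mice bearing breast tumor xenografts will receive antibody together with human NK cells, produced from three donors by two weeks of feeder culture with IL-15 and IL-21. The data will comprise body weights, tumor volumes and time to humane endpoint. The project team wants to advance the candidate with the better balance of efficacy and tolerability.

Weight and survival records will combine the effects of tumor, antibody and transferred cells. NK cells taken directly from stimulation can cause donor-dependent weight loss within 48 hours, despite washing. This could be misread as antibody toxicity, and statistical adjustment cannot recover tumor data from animals removed early.

All batches will therefore be washed and rested for 48 hours before transfer, at one million cells per mL in cytokine-free RPMI with 10% serum. Release will require reduced CD69 and maintained viability, CD16, NKp46 and NKG2D.

Because reliability across donors is unproven, each donor must first show stable daily weights, minimal plasma human IFN-γ and three-week NK persistence in irradiated pilot mice. Residual activation or weight loss will prompt a four-day rest or donor replacement.

Each candidate's combination arm will be compared with untreated, antibody-only and donor-matched NK-only arms. Weight change over the first two days will be analyzed separately, and loss shared by NK-only animals will not be assigned to the antibody. Benefit will not be attributed specifically to human NK cells without confirmation in Fcγ receptor knockout hosts.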